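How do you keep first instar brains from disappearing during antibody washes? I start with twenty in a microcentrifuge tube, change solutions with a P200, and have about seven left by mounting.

You're probably aspirating them or losing them to the plastic. Leave the brains attached to the mouth hooks and a little cuticle, which makes them visible, and finish dissecting in mountant.

1. Wash in a glass well under the dissecting scope, using a fine tip and leaving a little liquid behind.
2. Prerinse tips with 1% BSA and keep 0.1 to 0.3% Triton in the washes to stop sticking.
3. Allow two minutes for settling, and empty each wash into a second dish so you can rescue strays.

Brains in the waste mean aspiration, while an empty dish points to sticking. If losses continue, settle freshly dissected brains onto a poly-L-lysine coverslip in plain PBS, then fix and stain them in place.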